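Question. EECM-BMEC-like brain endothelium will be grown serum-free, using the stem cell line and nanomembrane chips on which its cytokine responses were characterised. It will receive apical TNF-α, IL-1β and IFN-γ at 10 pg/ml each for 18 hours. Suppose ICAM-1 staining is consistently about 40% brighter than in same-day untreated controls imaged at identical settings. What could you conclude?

Model answer. Staining varies from day to day, but the same-day controls cover that. An overnight stimulus also raises the possibility of damaging the preparation being measured, as when strong light-driven silencing of inhibitory neurons leaves mouse cortex lastingly abnormal, possibly hiding their usual role.

Such confusion requires an exposure beyond what the cells tolerate. In this endothelium, 25 pg/ml of each cytokine disrupts most barriers and 50 to 100 pg/ml causes cell loss, so customary ng/ml doses would confound activation with injury. This plan, however, uses 10 pg/ml, with the line, medium, platform and duration for which that dose leaves barriers tight or only mildly leaky.

Run it as written, normalise to the controls, and conclude that the mixture activates the endothelium, raising ICAM-1.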